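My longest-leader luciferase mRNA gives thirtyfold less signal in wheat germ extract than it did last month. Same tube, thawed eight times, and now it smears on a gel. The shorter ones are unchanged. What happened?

Your mRNA has degraded, most likely from a trace of RNase picked up over eight thaws. The smear fits that, and the unchanged shorter mRNAs show that the extract and luciferase reagents are fine.

Discard the tube and transcribe a fresh batch, capping it as before. Clean it up by column or lithium chloride precipitation, dissolve it in fresh RNase-free water, and check for one sharp band on a denaturing gel. If the new RNA also smears, repurify the template with phenol and chloroform and replace your water and buffers.

Store single-use aliquots at −80 °C in low-binding tubes. For the leader comparison, I'd remake the shorter mRNAs alongside it and use equimolar amounts, so that differences in age or capping don't look like leader effects. Repeat any recent measurements from the old tube too, since it may have been declining before you noticed.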